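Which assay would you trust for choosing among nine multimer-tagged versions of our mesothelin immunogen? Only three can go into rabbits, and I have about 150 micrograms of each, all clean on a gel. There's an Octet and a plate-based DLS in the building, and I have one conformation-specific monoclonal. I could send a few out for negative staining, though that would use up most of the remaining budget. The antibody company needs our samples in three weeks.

I'd trust the Octet with your conformation-specific monoclonal most, using DLS only to exclude aggregated samples. Correct folding matters most for raising antibodies to native mesothelin, and negative staining says little about that, so I'd keep the money.

Ask the company now how much antigen it needs. Two rabbits given four 50 microgram doses require 400 micrograms per construct, so you may need lower doses or another prep started this week.

1. Spin the samples for ten minutes at about 15,000 g and remeasure concentration. Aim to spend no more than 20 micrograms of each on testing.
2. Run DLS on all nine, using about 25 microliters at 0.3 to 0.5 mg/mL if your plate allows. Look for a dominant population, ideally below about 25% polydispersity, but set no minimum size. A fusion to a short self-assembling peptide can look monomeric and still be much more immunogenic than untagged antigen, possibly because it assembles weakly in tissue. Tolerate a minor large peak, since intensity exaggerates aggregates, and recover the samples for the Octet.
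3. Load the monoclonal onto Fc capture sensors at about 5 micrograms/mL. Test each construct at 10, 30 and 100 nM, calculated per mesothelin subunit, and follow dissociation for fifteen minutes. Include buffer and irrelevant antibody references, plus known good untagged mesothelin if available.
4. Sort them into strong, weak and negative binders. Ignore apparent affinities and small differences in response, because avidity slows dissociation and particle size changes the signal. Reproducibly slower dissociation than untagged mesothelin may reveal assembly that DLS misses, but use it only as a tiebreaker, since it may not predict titers.
5. Choose three strong binders without heavy aggregation, preferably on different scaffolds to spread the risk. An apparently monomeric peptide fusion can be one of them. Confirm that they survive a freeze and thaw if shipping frozen.

If too many tie, heat small aliquots at a few temperatures from 45 to 65 °C for ten minutes and favor those that retain binding. A competition ELISA is a good substitute if the constructs stick to the sensors.

One antibody reports on only one epitope, so a negative could mean that the tag hides it. If all nine fail while the control binds, choose on solubility and scaffold diversity, and consider staining only those meant to form defined particles. Later, screen the rabbit sera on mesothelin-positive and negative cells, since the tags, especially large ones, can raise antibodies too.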